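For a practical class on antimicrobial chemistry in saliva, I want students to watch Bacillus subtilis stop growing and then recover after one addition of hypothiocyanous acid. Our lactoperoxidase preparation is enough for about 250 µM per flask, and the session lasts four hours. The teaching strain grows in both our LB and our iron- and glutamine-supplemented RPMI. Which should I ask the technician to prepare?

Most people would try RPMI, expecting broth to quench the oxidant. However, *Staphylococcus aureus* COL behaves oppositely: 250 µM halts it for about two hours in LB and scarcely delays it in supplemented RPMI. Ingredients are therefore a poor guide, although one strain cannot predict *Bacillus*. Make LB your provisional choice and rehearse with both. Treat equally dense cultures with 250 µM from the same fresh preparation, include volume-matched buffer controls, and read turbidity for four hours. Order whichever gives a pause with recovery. If neither responds, check the stock.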